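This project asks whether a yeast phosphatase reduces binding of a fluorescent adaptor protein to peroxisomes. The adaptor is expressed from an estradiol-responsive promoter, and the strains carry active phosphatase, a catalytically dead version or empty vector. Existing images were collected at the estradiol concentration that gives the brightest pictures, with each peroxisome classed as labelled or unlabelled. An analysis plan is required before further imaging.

**Primary comparison.** We will compare adaptor intensity per peroxisome at the lowest estradiol concentration giving reliable signal. Abundant adaptor could swamp the phosphatase, and a heavily depleted peroxisome can still be classed as labelled, so the existing classifications cannot exclude an effect.

**Concentrations.** A dilution series in the vector strain, including zero, will establish adaptor abundance and binding. All strains will then be imaged near threshold, further up the rising curve and at the original concentration, with adaptor expression checked for equivalence.

**Measurement.** A separate peroxisomal marker will define 20–40 organelles per condition per experiment. Exposure will be constant and unsaturated, and background will be subtracted.

**Estimate.** Each experiment will yield 1 − (mean active intensity / mean control intensity) at each concentration. We will report confidence intervals across experiments, intensity distributions and labelled fractions.

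**Interpretation.** An activity-dependent reduction that diminishes with more estradiol will support masking. A negative conclusion will require unchanged intensity across the responsive range. Because masking is unestablished for this enzyme, we will also assay adaptor phosphorylation directly.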